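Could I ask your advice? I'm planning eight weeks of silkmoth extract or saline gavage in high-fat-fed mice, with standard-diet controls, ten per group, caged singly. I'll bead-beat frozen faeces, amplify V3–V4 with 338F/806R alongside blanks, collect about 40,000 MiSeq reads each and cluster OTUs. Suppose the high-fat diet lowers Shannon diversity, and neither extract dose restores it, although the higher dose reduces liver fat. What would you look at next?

The first thing I'd consider is whether the extract could affect the sequencing itself. Insect material can carry bacterial DNA or PCR inhibitors, and your blanks wouldn't reveal either because they never meet the extract. However, a small, digested dose would have to compete with the enormous bacterial load of faeces, so it is unlikely to move Shannon diversity, which depends mostly on reasonably abundant taxa. Inhibition after DNA clean-up would mainly show as poor amplification. Sequencing an aliquot of extract is only worthwhile if an unusual taxon appears exclusively in treated mice. Saline gavage covers the handling, and bead-beating and primer biases are shared across groups and unlikely to conceal a substantial recovery.

The diets deserve a thought too. If your standard diet is grain-based chow and the high-fat diet is purified, much of the diversity loss could reflect missing fermentable fibre. That would limit your attributing it to fat, but it leaves the comparison of extract with saline on the same diet intact.

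I'd therefore accept the result: the higher dose reduces liver fat without restoring faecal diversity. That leaves microbial involvement open, since communities with the same Shannon index can have quite different members and activities.

Next I'd use the existing reads to compare composition between the high-dose and high-fat saline groups, using Bray–Curtis distances and genus-level differential abundance, with the low dose showing whether any shift is graded. Alongside that, I'd check food intake, weight gain and fat mass, since eating less is the simplest explanation and single housing gives you individual intakes. If intake fell, pair-feeding comes next. If composition shifted, measure caecal short-chain fatty acids and bile acids, then test causation by faecal transfer. If neither changed, I'd prioritise faecal fat loss and hepatic lipogenesis and fatty acid oxidation.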